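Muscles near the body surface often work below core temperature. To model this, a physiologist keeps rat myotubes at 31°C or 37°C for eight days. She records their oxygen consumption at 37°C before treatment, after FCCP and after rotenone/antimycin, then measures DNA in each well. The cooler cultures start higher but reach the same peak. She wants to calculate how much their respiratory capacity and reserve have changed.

Each reading combines mitochondrial respiration with background. Subtracting the rotenone/antimycin rate and dividing by DNA yields basal respiration B(c,a) and maximal respiration M(c,a). Both depend on culture temperature c, which shapes the machinery, and assay temperature a, which affects how fast it runs.

The adaptation effect on the maximum is therefore ΔM(a) = M(31,a) − M(37,a). Define ΔB(a) likewise. The effect on reserve follows as ΔS(a) = ΔM(a) − ΔB(a).

Her data give ΔM(37) ≈ 0 and ΔB(37) > 0, forcing ΔS(37) to be negative. However, ΔM(31) equals ΔM(37) only if warming shifts both maxima equally. That assumption can fail in cool-adapted mouse adipocytes, whose basal advantage survives warming while their maximal advantage can disappear. For myotubes, it remains something to test.

She must therefore assay both cultures at both temperatures, equilibrating for about 90 minutes without CO2 and titrating FCCP in each condition. She then estimates the interaction I = ΔM(31) − ΔM(37). If ΔM(31) and I are both reliably positive, the warm assay hid a gain. Her present data determine neither quantity.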